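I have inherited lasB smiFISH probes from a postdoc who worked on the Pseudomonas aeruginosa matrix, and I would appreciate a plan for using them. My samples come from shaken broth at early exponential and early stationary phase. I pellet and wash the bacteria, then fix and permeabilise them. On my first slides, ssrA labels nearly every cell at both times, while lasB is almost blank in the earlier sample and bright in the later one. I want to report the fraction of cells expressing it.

You can take the weak early signal as low expression and proceed with ordinary cellular FISH. A blank is misleading when the transcript sought lies on extracellular DNA fibres, as in mature biofilms or sputum. There the DNA obstructs hybridisation, and limited DNase I treatment is needed to uncover the message. You are scoring the contents of washed broth-grown cells, so that obstacle is absent. Your ssrA staining also shows that probes get in at both times.

Repeat the sampling with at least three independent cultures, recording optical density and fixing promptly. Hybridise both time points together, and include a lasB knockout or scrambled probes to define background. Choose an exposure that does not saturate the stationary-phase cells and keep it throughout.

Outline cells in the ssrA channel so that those lacking lasB are still counted. Apply a single cutoff taken from the negative control, then divide the number of lasB-positive cells by the total for each culture. Report those fractions with their spread. A rise at high density fits the known control of lasB by quorum sensing.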